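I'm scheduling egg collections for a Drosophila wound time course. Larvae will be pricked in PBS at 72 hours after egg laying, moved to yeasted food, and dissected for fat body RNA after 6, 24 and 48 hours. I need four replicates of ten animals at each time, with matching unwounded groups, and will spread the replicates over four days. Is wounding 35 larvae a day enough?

That number assumes nearly every puncture yields a usable animal. Yet you are opening a flexible vessel with pressure behind its wall, and such vessels tend to empty some of their contents through the opening. For these larvae in PBS, that regularly means gut and fat body.

Five spares a day could easily be too few. You would run short by the last time point, or fill it with damaged animals and take their expression for a late wound response. Don't budget on practice making the problem disappear.

Change the medium before fixing the numbers, because puncturing under mineral oil keeps the organs inside. Why it does is unsettled, and there are no measured rates to borrow, so you need a pilot. Lay larvae in 50 µL of oil on about eight parafilm sheets and prick laterally in abdominal segment 7 or 8. Keep them, and the unwounded groups, in oil on ice for ten minutes. Count and discard those with protrusions, feed the rest, and count survivors with melanised clots the next day and at 48 hours. Divide the thirty you need daily by the fraction of all pricked larvae still usable, add a margin, and size your collections from that.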